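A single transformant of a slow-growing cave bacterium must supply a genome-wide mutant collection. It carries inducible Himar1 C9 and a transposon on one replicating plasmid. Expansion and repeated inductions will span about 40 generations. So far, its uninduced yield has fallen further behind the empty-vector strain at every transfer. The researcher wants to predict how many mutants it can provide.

Start with N cells. Doubling for g generations gives N × 2^g. If leaky transposition removes a fraction p each generation through donor destruction or lethal insertion, and induction produces insertions in a fraction f of the remainder, then

mutants ≈ N × 2^g × (1 − p)^g × f.

Choosing the strongest enzyme maximises f, but f enters once, whereas survival enters g times. For an illustrative p of 0.2, relative yield is about a tenth after 10 generations and a ten-thousandth after 40. Halving f is therefore worthwhile if it brings p near zero.

So use the most active enzyme the host can carry throughout production. Try C9 for brief expansion on a temperature-sensitive plasmid. For this declining strain, switch to E137K alone, control it with both a promoter and a riboswitch, and induce more cells.

The loss mechanism is inferred, so check the replacement over 40 generations under selection. With R as its cumulative yield relative to the empty-vector strain, estimate p = 1 − R^(1/g). If decline persists, lower activity or translation again.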